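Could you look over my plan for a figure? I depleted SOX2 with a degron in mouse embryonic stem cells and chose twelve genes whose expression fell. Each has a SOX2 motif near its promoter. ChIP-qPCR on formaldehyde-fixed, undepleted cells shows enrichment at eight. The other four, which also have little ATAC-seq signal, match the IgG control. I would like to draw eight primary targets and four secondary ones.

Your four negatives sit in closed chromatin, where conventional ChIP can overlook bound SOX2. Reading the precipitate by qPCR inherits that weakness. Draw them as "possibly direct, binding unconfirmed."

First look them up in another good SOX2 ChIP dataset. A peak would help, but a second blank cannot exclude binding. Then test the remainder without fixation or antibodies. If their motifs contain adjacent pyrimidines, compare UV damage there in undepleted cells, depleted cells and naked DNA, using targeted capture. The function of such hidden sites is largely untested, so mutate the motifs and measure expression before drawing solid arrows.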